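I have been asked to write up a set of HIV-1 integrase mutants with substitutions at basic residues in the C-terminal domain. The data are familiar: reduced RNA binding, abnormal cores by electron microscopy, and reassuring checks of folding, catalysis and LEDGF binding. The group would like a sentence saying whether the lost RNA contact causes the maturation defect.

What else uses those residues? INI1/SMARCB1 does, and none of our checks would register its loss. Even the standard mutants, K264A/K266A and R269A/K273A, weaken INI1 and RNA binding about equally.

I need parallel binding measurements with TAR and INI1 residues 183–304, below saturation at around 100 mM NaCl, each background-subtracted and divided by the corrected wild-type signal. I can call a mutant RNA-selective only if INI1 binding stays near normal. If both drop, my sentence will say that this shared surface matters for maturation and that the responsible partner is unknown.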